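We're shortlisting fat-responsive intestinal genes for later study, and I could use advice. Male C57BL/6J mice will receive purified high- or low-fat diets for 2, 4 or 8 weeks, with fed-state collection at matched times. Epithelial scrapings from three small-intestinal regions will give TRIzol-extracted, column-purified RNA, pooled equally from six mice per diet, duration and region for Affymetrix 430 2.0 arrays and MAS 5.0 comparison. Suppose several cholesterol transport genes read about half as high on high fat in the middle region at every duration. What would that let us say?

My first thought is that pooling hides the individual mice, so I want to know whether an odd animal could produce this. With equal contributions from six, one high-fat mouse expressing nothing would lower the pool by only a sixth. Halving it would take three completely silent mice. Alternatively, one low-fat mouse would need about seven times normal expression. That could happen once, but each duration uses different animals, so it would have to recur in the same diet group, for the same genes, three times. A shared response is much more likely.

Next I wonder about the measurement. MAS 5.0 ratios are noisy near background, and scrapings can vary in how much villus and crypt they contain. However, intestinal cholesterol transporters are generally well expressed, and a repeated twofold difference is large for scaling error or chance variation in scraping. Present calls and steady general enterocyte markers in the same arrays would be enough to reassure me. Matching the region, feeding state and collection time removes the other obvious sampling differences.

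I also consider what is being compared. Adding fat displaces carbohydrate and, depending on the fat source, can change sterol intake. That bears on the mechanism, but the genes would still be responding to the high-fat diet, which is what a shortlist needs.

I would say that these cholesterol transport transcripts are about half as abundant in mid-small-intestinal mucosa on the high-fat diet, with the difference present by two weeks and sustained through eight. They belong on the shortlist. The pools do not show how much individual mice vary, and transcript levels do not establish reduced cholesterol absorption, particularly as uptake and efflux transporters act in opposing directions. Those are questions for the later study, starting with qPCR on individual RNA samples.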